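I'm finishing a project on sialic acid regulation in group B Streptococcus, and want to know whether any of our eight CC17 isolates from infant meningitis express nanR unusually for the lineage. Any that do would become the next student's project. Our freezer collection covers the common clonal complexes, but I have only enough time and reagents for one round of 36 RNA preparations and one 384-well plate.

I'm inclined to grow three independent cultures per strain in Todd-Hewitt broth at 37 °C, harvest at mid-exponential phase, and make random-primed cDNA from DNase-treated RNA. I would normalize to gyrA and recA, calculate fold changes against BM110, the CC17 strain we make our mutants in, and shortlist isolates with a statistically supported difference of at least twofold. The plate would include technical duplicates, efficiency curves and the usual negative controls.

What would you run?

Your culture and qPCR design should measure nanR well. Growth phase can shift a metabolic regulator, but you are harvesting at a matched stage. DNase and the usual no-RT controls cover genomic DNA, and two reference genes make a normalization artifact less likely. Primer mismatches are a small risk in so clonal a lineage. Todd-Hewitt could hide differences that appear only with sialic acid, but it is a reasonable condition for a single screen.

The weak point is letting BM110 stand for CC17. Being convenient for making mutants doesn't make it typical, and nothing you describe establishes where its nanR expression falls. If it happens to be threefold low, eight ordinary isolates could all look significantly high, and the next student would be studying the wrong strains. I can't say that BM110 is unusual, but replicating it won't tell you.

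Comparing the eight with each other would reveal a lone outlier. If they all differed from BM110 together, though, you couldn't tell a peculiar reference from a feature shared by the meningitis isolates. Your design uses only 27 preparations, so the remaining nine can help settle that. Spending them on other clonal complexes would say little about what is normal within this one.

I would add three unrelated CC17 strains from the freezer, preferably low-passage carriage isolates, and grow all twelve in triplicate. Three genes in duplicate take 216 wells, leaving 168 for curves and controls. Then calculate fold changes against the median of the twelve strain means, treating BM110 as one member of the panel, and apply your twofold and statistical criteria. If the meningitis isolates cluster away from all three added strains, read that as a possible group difference. If only BM110 stands apart, shortlist none of them.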